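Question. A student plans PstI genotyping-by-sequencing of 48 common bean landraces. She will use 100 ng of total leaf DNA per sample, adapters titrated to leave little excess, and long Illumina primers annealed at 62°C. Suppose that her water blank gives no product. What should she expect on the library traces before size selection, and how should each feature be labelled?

Model answer. The labels will be assigned from one property, length, although the reaction contains several possible templates. Different substances can coincide in any single measurement, and the familiar one then gets the credit. In drug analysis, for example, a crystal can be called amorphous because one of its Raman bands falls where that of the melted drug does.

Here a broad hump would be called library and any short spike dimer, so careful titration and a clean blank seem to promise the hump alone. However, the blank lacks the multicopy organelle genomes present in leaf DNA. Calling a spike dimer would wrongly condemn her reagents.

She should expect the hump, quite possibly with a dominant peak near 90 bp. In bean PstI libraries this should be labelled a probable mitochondrial amplicon, with partial primer annealing the likely but unproven cause. To suppress it, she should treat ground leaf with buffered 0.5% Triton X-100, pellet the nuclei at 200 g for 10 minutes, and extract those. She should then use about 24 two-step cycles, with 20 seconds each at 95°C and 72°C.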